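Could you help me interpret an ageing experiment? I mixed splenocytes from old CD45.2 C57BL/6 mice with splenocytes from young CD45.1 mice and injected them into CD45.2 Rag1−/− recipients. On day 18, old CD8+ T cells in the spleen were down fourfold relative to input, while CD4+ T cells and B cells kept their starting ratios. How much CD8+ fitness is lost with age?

You cannot tell yet, because age is confounded with congenic background. In these hosts, wild-type CD45.1 CD8+ cells can beat equivalent CD45.2 cells two- to tenfold while CD4+ and B cells stay level. That could explain your entire pattern.

Repeat the transfer with an added group of young CD45.2 versus young CD45.1 cells, matching competitors, hosts, sex, dose and harvest day. For each recipient, take log2 of the CD8+ CD45.2/CD45.1 output ratio divided by its input ratio. Subtract the young group's mean from the old group's. Evidence on this bias is limited, so rely on your own baseline.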